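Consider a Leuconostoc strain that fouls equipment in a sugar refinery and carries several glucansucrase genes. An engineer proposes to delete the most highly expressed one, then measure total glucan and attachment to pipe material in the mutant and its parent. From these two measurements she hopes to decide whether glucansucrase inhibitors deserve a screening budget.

A hasty rejection could discard a useful target. Total glucan sums every copy's output, so a small contributor barely registers. Attachment need not follow that sum, so one negative knockout cannot exclude the others. In passaged Acinetobacter baumannii AB5075, ppk1B disruption lowers starvation-induced polyphosphate, yet ppk1A disruption is what reduces biofilm. Results vary between labs, so check your strain: measure glucan, attachment and growth in every paralog's mutant. Try complementing any attachment defect before naming a target, since another genetic change could explain it. Reject the family only if attachment survives losing every copy.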